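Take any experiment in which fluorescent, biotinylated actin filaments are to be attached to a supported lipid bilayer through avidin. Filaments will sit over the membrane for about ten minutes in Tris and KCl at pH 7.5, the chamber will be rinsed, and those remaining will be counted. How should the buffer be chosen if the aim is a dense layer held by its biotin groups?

The customary choice is high salt to discourage stray adhesion, but that assumes the wanted attachment is unaffected. Write the measurement as:

Count = biotin-anchored filaments + nonspecifically stuck filaments.

If salt removed only the second term, a well-anchored layer would still form. Yet on avidin bilayers at pH 7.5, the whole count is near zero after ten minutes in 1 M KCl, while 50 mM produces dense coverage. Screening of the attraction between negative actin and positive avidin probably contributes. Native streptavidin behaves the opposite way, so the salt must follow the protein: 50 mM for avidin, 1 M for native streptavidin, and either for neutravidin.

Blocking the protein with free biotin removes the first term and so estimates the second. To assess another buffer, load blocked and unblocked surfaces in it and in 50 mM KCl, rinse each in its own buffer, and look for coverage confined to the unblocked surface. Count again after any salt change.

*Can I be sure that low salt will do the job?*

It will fill this surface, given enough filaments, but how much of that binding goes through biotin is unsettled. Since you require biotin anchoring, load at 50 mM beside a blocked control. Proceed if the control is bare, and try neutravidin if it is covered.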